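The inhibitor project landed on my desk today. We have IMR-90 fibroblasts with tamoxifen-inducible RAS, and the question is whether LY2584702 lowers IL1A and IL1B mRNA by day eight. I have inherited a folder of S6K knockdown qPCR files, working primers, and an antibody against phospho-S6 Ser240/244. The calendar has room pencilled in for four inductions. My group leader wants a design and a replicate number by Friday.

The number depends most on the effect I assume, since halving it in cycles roughly quadruples the work. I am tempted to take it from the knockdown folder and trust the drug to match once phospho-S6 disappears. But that marker does not track the cytokines. Silencing either kinase lowers them with phospho-S6 nearly intact, while LY2584702 removes the signal and lowers IL1A and IL1B only a little. Borrowing from mTOR inhibition would also flatter the drug. Spared 4EBP1 phosphorylation, the remaining S6K protein or residual activity might be responsible, but this is unsettled.

First, I will look for numbers on this compound and these transcripts. Failing that, I will assume a 20% drop, label it a judgment, and warn that we may detect nothing.

Second, I convert the fractional drop r into cycles: δ = −log2(1 − r) = 0.32.

Third, the four booked inductions become a pilot. I will split each between vehicle and drug and calculate s, the standard deviation of the paired ΔCt differences.

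Fourth, 80% power at two-sided α = 0.025 per gene requires about 9.5(s/δ)² + 3 pairs. If s were 0.4, I would need 18, whereas expecting a halving would suggest just five. Without pairing, I would need 19(σ/δ)² + 2 per group, with σ the within-group standard deviation. If we cannot afford that, I will aim for a confidence interval that excludes a large effect.

Fifth, I will start with 2 µM LY2584702, using 25 nM Torin1 and combined S6K1/2 knockdown as positive controls. Both drugs get refreshed every two days.

Sixth, I will confirm that LY2584702 lowers phospho-S6, spares phospho-4EBP1 and leaves the cells arrested.

If the controls work, I can believe a weak response, though it would not make S6K dispensable. My expectation rests on one compound in one fibroblast model, so any change of inhibitor, cells or trigger needs a fresh pilot.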